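Milk agar is meant to count the Pseudomonas cells that help their population digest protein. I read that it overcounts them, because clearing mainly shows one secreted enzyme, and some mutants that clear normally rely on neighbours for a necessary second. Evidence for one link gets taken as evidence for the chain.

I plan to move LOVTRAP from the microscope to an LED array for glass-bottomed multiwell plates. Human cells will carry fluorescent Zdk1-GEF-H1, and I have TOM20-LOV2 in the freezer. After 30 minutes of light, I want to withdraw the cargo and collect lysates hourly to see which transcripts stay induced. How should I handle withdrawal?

LOV2's quick dark reversion would be my halo, and rebinding my unseen second enzyme. If I assumed both, I could label transcripts persistent while their stimulus was still present.

Under the microscope, the plain anchor releases this cargo but recaptures it poorly, probably by aggregating, and I suspect LEDs won't change that. I'll insert moxBFP with flanking coiled-coil linkers between TOM20 and LOV2, then image a pilot plate before light, at full release and after half an hour of darkness. Even this anchor recovers in only about half of cells after long exposure, and lysates, unlike colonies, can't be scored individually. If recovery is mixed, I'll measure transcripts in situ, only in cells seen to recapture, and report my exclusions.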